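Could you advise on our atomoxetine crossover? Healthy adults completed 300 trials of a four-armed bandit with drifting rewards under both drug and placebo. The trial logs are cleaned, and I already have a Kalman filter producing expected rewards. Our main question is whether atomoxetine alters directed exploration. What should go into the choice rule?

Use P(i) ∝ exp[β(μ_i + φU_i + ρH_i)], where μ is your expected reward and H is a fading record of all earlier choices. Zero H each session. After every trial, move it a fitted fraction α toward 1 for the selected arm and toward 0 elsewhere.

Fit hierarchical drug shifts on β, exploration φ and, crucially, both ρ and logit α. Controlling only for the preceding choice lets longer-lasting repetition contaminate φ, so weaker perseveration can disguise reduced exploration.

For U, provisionally count the different arms tried since arm i was last picked, and cross-validate against Kalman uncertainty.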